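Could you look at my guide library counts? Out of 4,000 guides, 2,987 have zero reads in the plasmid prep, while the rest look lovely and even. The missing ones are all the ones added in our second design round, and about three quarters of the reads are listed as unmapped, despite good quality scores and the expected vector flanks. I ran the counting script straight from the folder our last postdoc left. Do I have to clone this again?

Almost certainly not. The script is very likely using the guide list from your first design round. The missing guides make up 75% of the library, matching your unmapped fraction, and those reads have good quality and the right flanks, so the guides appear to be there and simply aren't being counted.

Open the reference file the script points to and see whether it has about 1,013 entries or all 4,000. Then search the raw FASTQ for ten second-round guides, in both orientations. Finding them at counts similar to the first-round guides settles it.

Rebuild the reference from the files you actually sent for synthesis, and rerun in a fresh folder. Regenerate any alignment index too, because an old one can be silently reused even when the guide list is current. If the reference was already complete, compare how the two rounds were entered: an added leading G, a different spacer length, an included PAM or reversed orientation can all defeat exact matching.

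Should the search find nothing, extract the sequence between the vector flanks, tally the commonest unmapped inserts, and compare them with your order. I'd only consider recloning if those prove to be the wrong sequences, and then only the second-round guides.

After recounting, look for under about 1% missing and less than a tenfold spread between the 10th and 90th percentiles.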